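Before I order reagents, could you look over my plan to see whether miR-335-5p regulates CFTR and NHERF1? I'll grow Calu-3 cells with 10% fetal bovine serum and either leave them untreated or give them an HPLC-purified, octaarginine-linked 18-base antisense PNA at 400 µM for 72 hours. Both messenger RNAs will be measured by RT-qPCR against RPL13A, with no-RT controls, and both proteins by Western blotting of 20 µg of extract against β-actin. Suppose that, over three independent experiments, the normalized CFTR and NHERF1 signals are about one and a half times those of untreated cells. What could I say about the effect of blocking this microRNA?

The concentration deserves a check before you order. Octaarginine-linked PNAs are normally used at roughly 1 to 10 µM. At 400 µM you would have about 2.5 mg/ml of conjugate, carrying 3.2 mM arginine residues as a membrane-active polycation. Such conjugates can damage cells at tens of micromolar, so substantial stress, growth arrest or death is likely over 72 hours. Serum is unlikely to offset that excess, and HPLC purification cannot remove toxicity intrinsic to the molecule.

A 1.5-fold change is only about 0.6 qPCR cycles. Selective survival, altered differentiation or a one-third fall in RPL13A and β-actin could produce it. Loading equal protein would conceal cell loss, and untreated cells cannot separate any of this from antisense activity.

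You therefore could not attribute the increase to blocking miR-335-5p, and you may recover few healthy cells at all. Check whether 4 µM was intended, then titrate roughly 0.5 to 8 µM while measuring cell number and membrane integrity. Order a scrambled or mismatched octaarginine PNA for use at the same doses. A sequence-specific rise in healthy cells would support regulation of CFTR and NHERF1, although showing direct targeting would require wild-type and seed-mutant UTR reporters.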